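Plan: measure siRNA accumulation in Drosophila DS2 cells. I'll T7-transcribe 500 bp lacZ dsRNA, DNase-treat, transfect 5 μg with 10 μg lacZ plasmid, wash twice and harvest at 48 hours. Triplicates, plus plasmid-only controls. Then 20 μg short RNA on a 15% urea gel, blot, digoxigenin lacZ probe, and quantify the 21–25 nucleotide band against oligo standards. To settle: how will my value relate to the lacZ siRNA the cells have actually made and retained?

Let's ask what this blot relies on. It was developed for tissues, notably plants, that make their own double-stranded RNA, so a small hybridising band could be assumed to be cellular. We are supplying RNA from a tube, and the probe cannot tell who cut it. Could our preparation already contain the band?

T7 abortive products are mostly shorter than about 12 nucleotides, while premature termination and breakdown give a broad spread of lengths. Only a sliver should fall at 21–25 nucleotides, and that sliver must then survive washing and two days of culture. To matter, it would have to rival the output of Dicer-2, which is active in these cells and has the intact bulk of the RNA as substrate. That is unlikely with a sound preparation. Breakdown would also give a smear, whereas dicing gives a tight band near 21 nucleotides. A lane of input dsRNA checks this cheaply, which the plasmid-only control cannot do.

The method also assumes that nothing crowds the band. Drosophila has an abundant 30-nucleotide 2S rRNA, which will be prominent in 20 μg of short RNA. It lacks lacZ sequence and a well-run 15% gel separates it from 21-mers, so we need only run far enough. The 3′ methylation of fly siRNAs can bias enzymatic assays, but it barely affects hybridisation.

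So our value should be a fair, approximate measure of the lacZ siRNA that the cells have made and still hold at 48 hours, with little contribution from input fragments. It represents the standing pool averaged over all cells, and extraction losses will tend to make the absolute figure somewhat low. We should use lacZ RNA oligos of similar length as standards, allow for whether the probe detects one strand or both, and report the amount per microgram of short RNA after subtracting background.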